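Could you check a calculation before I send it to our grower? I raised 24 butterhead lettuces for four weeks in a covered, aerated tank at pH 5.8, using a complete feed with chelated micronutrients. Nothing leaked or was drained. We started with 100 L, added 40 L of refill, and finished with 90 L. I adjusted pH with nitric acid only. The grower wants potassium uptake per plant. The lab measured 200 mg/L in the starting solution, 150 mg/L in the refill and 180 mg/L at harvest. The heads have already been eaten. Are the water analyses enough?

Yes, you can calculate this from what left the solution.

That approach becomes unreliable for manganese, where anything from none to over half of the depleted amount may be absent from the plants, even with chelated feed at pH 5.8. A manganese estimate would need tissue concentrations and dry masses. Your grower is asking about potassium, which stays soluble in ordinary feed and whose budget normally closes within about 10%. With no leaks or drainage, depletion is a sound estimate.

First, total the inputs. The starting solution supplied 100 L × 200 mg/L = 20,000 mg, and the refill supplied 40 L × 150 mg/L = 6,000 mg. Nitric acid added no potassium, so the total is 26,000 mg.

Next, subtract what remained, which is 90 L × 180 mg/L = 16,200 mg. The difference is 9,800 mg.

Finally, divide by 24 and report about 410 mg of potassium per plant. Tell the grower that this is estimated from solution depletion and covers the whole plant, including roots.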